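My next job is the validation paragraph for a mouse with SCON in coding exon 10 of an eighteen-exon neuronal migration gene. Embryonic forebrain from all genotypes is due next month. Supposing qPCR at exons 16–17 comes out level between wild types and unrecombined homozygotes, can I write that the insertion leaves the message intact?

I could write "exon 16–17 abundance was unchanged", but "the message is intact" would overreach. The cassette's donor can jump to exon 11, discarding exon 10's tail from some transcripts before Cre and essentially all afterwards. Reports vary by lab, so ours needs its own evidence.

I'll compare the native 10–11 junction with 16–17, using 100 × 2^(−ΔΔCt) against wild type, before and after Cre. I'll also sequence products from exon 9 to exons 11 and 12, and check whether skipping would cause a frameshift and early stop. Until then, I'm using the narrower sentence.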